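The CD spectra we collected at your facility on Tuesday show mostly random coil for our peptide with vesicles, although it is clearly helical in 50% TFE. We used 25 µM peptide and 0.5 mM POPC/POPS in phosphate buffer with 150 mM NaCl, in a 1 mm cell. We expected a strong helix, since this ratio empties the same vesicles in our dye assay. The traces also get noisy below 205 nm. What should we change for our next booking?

Raise the lipid and remove the chloride. Most likely, much of your peptide is unbound: a small bound fraction can empty vesicles, whereas CD averages over everything. TFE only shows that it can form a helix.

- Use 10 mM phosphate with 150 mM NaF, inside and outside the vesicles, since chloride absorbs strongly at short wavelengths.
- Titrate 25 µM peptide with 0.5, 1, 2.5 and 5 mM lipid, bringing matching blanks.
- Sonicate or extrude at 50 nm to reduce scattering. If detector voltage remains excessive, use a 0.5 mm cell.
- Include a sample without added salt, or with more POPS, to strengthen binding if your peptide is cationic.

A deepening 222 nm band confirms that binding was limiting. If nothing changes, measure binding separately, as the peptide may act without becoming helical.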